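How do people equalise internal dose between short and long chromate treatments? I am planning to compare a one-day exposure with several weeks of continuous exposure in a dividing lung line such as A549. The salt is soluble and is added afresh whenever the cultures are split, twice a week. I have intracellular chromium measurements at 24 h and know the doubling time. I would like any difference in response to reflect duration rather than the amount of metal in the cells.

Intracellular chromium after weeks of exposure can be lower than after one day. In passaged A549 cells it can hold at about a third of the 24 h level, even though chromate is replenished and growth is reduced.

The obvious calculation says that trapped Cr(III) accumulates until division balances uptake, reaching twice the first-day level with daily doubling. That assumes constant uptake per cell and can come out about sixfold too high. Crowding, medium depletion and adaptation might contribute, but the cause is unsettled. Work backwards from a measured chronic level instead.

1. Run a two-week pilot of the long treatment and measure each week to confirm that the level is steady. Keep harvest density, medium volume and time since dosing constant.

2. Express each result as chromium amount / (cell number × mean cell volume), and subtract untreated background. When choosing standards, allow for cells holding roughly 60–100 times the medium concentration after weeks, against roughly 250 times after a day.

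3. Calculate the candidate acute dose as acute test dose × chronic burden / acute test burden. It may well be only a third of the chronic dose.

4. Try about five doses, from roughly a third of the candidate to three times it, at the density of the chronic harvest. Interpolate to your target. This matters because proportionality is uncertain below 1 µM, and equalising density may narrow the difference between treatments.

5. Verify the match in sister cultures at the final harvest. Sample a day after a feed and just before the next as well, since harvest readings can miss peaks. Assay spent medium to see whether chromium is being depleted.

These ratios rest on thin evidence from a single cell line, so let your pilot overrule them. Do not assume they apply to nondividing cells, particulate chromates, other metals or different feeding schedules.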